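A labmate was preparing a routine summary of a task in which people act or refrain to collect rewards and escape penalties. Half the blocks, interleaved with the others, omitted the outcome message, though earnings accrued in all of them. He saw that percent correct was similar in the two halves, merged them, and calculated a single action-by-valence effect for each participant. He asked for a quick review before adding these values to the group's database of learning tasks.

Merging blocks with similar percent correct is common, but that total hides opposing changes. Without outcome messages, people tend to respond less to penalty cues, losing accuracy on go-to-avoid and gaining it on nogo-to-avoid. These shifts largely cancel in the total but add together in the Pavlovian bias, which may be some 40% higher. That figure is provisional, so he should measure the difference himself.

He should store (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) separately for each block type, with all four accuracies, their mean, and go minus nogo accuracy. Only feedback blocks belong beside feedback-only tasks.

The test is a mixed model, accuracy ~ action × valence × block type × centered block number, with nogo, avoid and no-feedback at +0.5 and the rest at −0.5. He should expect a positive action × valence × block type term and include its participant slope where estimable. Adjacent-block comparisons and a trial-level logistic refit check timing and scale. An increase alone cannot tell him whether people felt less control or became more careful.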